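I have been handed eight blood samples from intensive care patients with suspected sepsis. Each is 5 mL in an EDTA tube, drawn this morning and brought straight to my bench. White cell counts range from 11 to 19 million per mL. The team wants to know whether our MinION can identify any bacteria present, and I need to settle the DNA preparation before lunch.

Sequencing reads roughly mirror the DNA in the tube, so their makeup depends on whether the microbes have had a chance to multiply. In a flagged culture bottle they usually dominate already. Host depletion then adds only about 1.6-fold and risks impure DNA that kills pores.

These tubes were never incubated, however. Nearly all their DNA will be human, and discarding those reads afterwards would leave me almost nothing. I will deplete host cells as usual, extract alongside a negative control, and check concentration and purity before making libraries.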